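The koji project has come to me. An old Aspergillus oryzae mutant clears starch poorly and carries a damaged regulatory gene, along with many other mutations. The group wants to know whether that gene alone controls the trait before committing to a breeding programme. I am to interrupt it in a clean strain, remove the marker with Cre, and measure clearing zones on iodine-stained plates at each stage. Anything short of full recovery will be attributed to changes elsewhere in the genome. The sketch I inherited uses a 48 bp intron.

A quick run with that sketch could blame other mutations for a defect I had built myself. Cre leaves 34 bp of loxP plus any outer cloning sequence. Inside a 48 bp intron, this can seriously weaken the gene even though donor, branch point and acceptor are retained, possibly by hindering splicing. Small zones would then mislead the breeding decision.

The fix that counts most is relocating the cassette. My homology arms will meet some 7 bp before the start codon, once I have verified that codon, and no native bases will be lost. Either location can shut the gene down, but this one is likelier to let it recover almost completely.

For the construct, I need a thymidine kinase and resistance fusion between two loxP sites facing the same way. I'll draw the post-excision sequence in full, strip out spare cloning bases and make sure its orientation introduces no start codon.

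At the bench, I first purify a correctly targeted strain and confirm poor clearing. Its protoplasts then get Cre protein, with an untreated portion to measure background, and both go onto fluorodeoxyuridine. A final 60 µg/L or so is only my starting point for this mould.

Koji spores carry several nuclei, so genotyping deserves care. Two outside primers and one cassette primer must resolve wild-type, disrupted and excised alleles. A true excisant runs longer than wild type by exactly the scar. Wild-type length means residual original nuclei, while an accompanying cassette band suggests a mixture needing further purification.

Then several verified excisants go beside the clean strain and the disrupted parent, all equally inoculated. Staining replicate plates on successive days will show both onset and extent of clearing, from which I'll choose the assay day and cutoff.

Labs disagree about these position effects and the data are sparse, so those plates must test my choice too. If every excisant falls similarly short, I'll suspect the upstream scar before invoking other mutations.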